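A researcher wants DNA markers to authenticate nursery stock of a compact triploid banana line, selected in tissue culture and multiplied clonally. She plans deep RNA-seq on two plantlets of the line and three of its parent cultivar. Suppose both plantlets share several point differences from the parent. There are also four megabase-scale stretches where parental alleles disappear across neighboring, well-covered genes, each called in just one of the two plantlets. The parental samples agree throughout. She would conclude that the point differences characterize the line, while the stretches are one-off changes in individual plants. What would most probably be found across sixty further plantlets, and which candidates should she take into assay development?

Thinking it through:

An authentication marker must be present in DNA throughout the line, whereas these calls describe RNA from one piece of each of two plants. Low coverage is an unlikely explanation for the stretches, since the genes are well covered. Ordinary allele-specific expression would rarely remove alleles across megabases, and the consistent parents argue against general noise. Deletions or other chromosomal losses of heterozygosity are plausible.

The weaker step is treating a stretch that was not called as a change that is not there. Banana shoots multiply from multicellular meristems, so a tissue culture variant can remain a chimera through many rounds of propagation. If one cell layer retains the parental genotype, its transcripts supply the supposedly lost alleles. A sample dominated by mutant cells then shows disappearance, while another with somewhat more unaltered tissue is scored as heterozygous, just like the parent. Triploidy makes this easier to overlook, because unequal allele ratios are already normal. Deep sequencing does not fix a rule that demands absence.

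Point differences behave differently. A new allele can be called when only some cells carry it, so the same chimeric plants could share every point difference yet disagree on every loss. Truly private changes remain possible, but they would require four large events in just two plantlets, with none in three parental samples. Inherited changes detected unevenly are the more economical explanation.

With moderate confidence, then, the stretches should recur in many or most of the sixty plantlets, at varying cell fractions, and the point differences should largely recur too. She should take all four stretches into development alongside the shared point differences. The assays should measure allele proportions in genomic DNA, for example by digital PCR, using a consistent tissue from line and parent. The final panel should be chosen from whichever candidates separate the sixty from the parent most reliably.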